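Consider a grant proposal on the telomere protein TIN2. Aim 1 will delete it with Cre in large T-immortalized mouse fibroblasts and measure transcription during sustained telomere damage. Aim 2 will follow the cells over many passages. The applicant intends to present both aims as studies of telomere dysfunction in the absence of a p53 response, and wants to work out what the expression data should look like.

A target's measured induction is its level in damaged cells divided by its level in controls. Both contain large T, but if strong damage activates p53 despite it, that ratio can still exceed one. After TRF2 deletion, p53 targets do rise in such fibroblasts, and proliferation stops. TIN2 loss also uncaps telomeres, so it may do the same.

Therefore, confirm TIN2 deletion and measure Cdkn1a, Mdm2 and Gdf15 by triplicate qPCR against undamaged and Cre-only controls. A joint rise rules out the p53-null framing. Open Aim 1 with this test, and make Aim 2 conditional on continued growth.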